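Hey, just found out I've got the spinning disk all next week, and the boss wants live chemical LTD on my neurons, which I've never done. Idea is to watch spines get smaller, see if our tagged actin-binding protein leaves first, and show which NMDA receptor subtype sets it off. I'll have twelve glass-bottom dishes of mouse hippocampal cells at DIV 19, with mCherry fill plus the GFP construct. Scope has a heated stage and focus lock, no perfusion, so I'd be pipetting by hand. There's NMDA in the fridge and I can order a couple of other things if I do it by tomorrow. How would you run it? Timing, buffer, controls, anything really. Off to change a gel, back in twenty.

I'd use 20 µM NMDA for three minutes. Order D-AP5, conantokin-G for GluN2B, and glycine if you have none. Conantokin-G competes at the glutamate site, which matters because agonist binding can shrink spines without ion flow. Ro 25-6981 and ifenprodil leave that site free, so they could wrongly rule out GluN2B.

Image at 35 to 37 °C in buffer containing (in mM) 125 NaCl, 2.5 KCl, 2 CaCl2, 1 MgCl2, 25 HEPES and 10 glucose, pH 7.4, with osmolarity matched to your medium. For the pulse, drop magnesium to 0.1 mM and add 10 µM glycine. Prewarm everything, pipette at the rim, and never uncover the cells.

Let each dish settle for 15 minutes, record a ten minute baseline, apply NMDA, and wash three times. Take low power, two color stacks at 0.5 µm steps every 30 seconds from just before the pulse until ten minutes after, then every five minutes to an hour.

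Spend two dishes on pilots, lowering the dose if dendrites bead or trying 40 µM if nothing shrinks. Then use three for NMDA, three with 2 µM conantokin-G, two with 50 µM AP5 and two for mock exchanges. Preincubate blockers for 40 minutes and keep them present. That conantokin-G dose is for slices and its selectivity is uncertain, so the subtype answer is preliminary. Save GluN2A and a confirmatory GluN2B knockdown for another culture.

Measure volume from background-subtracted spine mCherry, normalized to the shaft. If the spine's GFP/mCherry ratio falls before its volume does, your protein is leaving first. Rehearse the exchanges on a dish of beads, since focus lock won't correct a sideways nudge.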